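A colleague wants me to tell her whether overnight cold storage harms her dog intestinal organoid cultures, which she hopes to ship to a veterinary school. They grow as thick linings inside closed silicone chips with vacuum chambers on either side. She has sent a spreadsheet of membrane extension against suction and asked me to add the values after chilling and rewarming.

I should time the spring-back before and after storage. Silicone sets how far these chips extend, but a soft lining can add substantial damping. I'll vent suddenly from 10% strain, record at least five seconds at ten frames per second, and fit the gradual decay with ε_rest + A·exp(−t/τ_c). My reference will be each chip stripped with trypsin, on unchanged air lines. A retardation time τ_c sliding toward that reference suggests injury. The effect hasn't appeared consistently across labs, so I need to see healthy dog tissue separate reproducibly from bare chips before judging storage.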